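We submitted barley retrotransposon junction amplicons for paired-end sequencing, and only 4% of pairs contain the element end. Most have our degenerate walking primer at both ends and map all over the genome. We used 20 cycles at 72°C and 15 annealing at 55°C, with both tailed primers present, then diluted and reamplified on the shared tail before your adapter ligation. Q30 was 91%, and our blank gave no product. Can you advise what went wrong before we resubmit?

Most likely, 15 cycles at 55°C was too many. Junctions need one inefficient priming by the walking primer while background needs two, so a few permissive cycles should favour junctions. More let background accumulate, and the shared tail then reamplifies both. Your Q30 and blank argue against sequencing failure or contamination.

Before resubmitting, repeat from genomic DNA with the same tailed primers. Keep the 20 linear cycles, cut the permissive cycles to between one and three, and check that your element primer actually anneals at 72°C. It should leave 20 to 30 element bases before the junction for verification.

Run controls containing each primer alone in round one, and reamplify them. Only the complete reaction should give discrete bands, though faint control smears are normal. If background persists, reamplify with a nested element primer plus the tail primer, or try a biotinylated element primer with streptavidin capture. Sequencing also reads the smear between bands, so check about 20 clones from the whole product first, and resubmit once most contain the element end.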